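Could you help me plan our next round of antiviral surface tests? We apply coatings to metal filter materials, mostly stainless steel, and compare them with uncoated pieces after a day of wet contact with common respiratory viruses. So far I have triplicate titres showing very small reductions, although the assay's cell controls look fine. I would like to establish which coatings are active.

Start by measuring what your metal does alone. Stainless filter can lower coronavirus OC43 recovery by around four to five log in that time, making a good coating look useless. This is not established for filters generally and varies by virus, so check every pairing.

1. Run at least three empty sterile plastic dishes through exactly the same inoculation, covering, incubation and recovery. Also recover bare metal immediately.
2. Using mean log₁₀ titres per cm², calculate baseline minus plastic for decay, plastic minus bare for substrate activity, and bare minus coated for the standard reduction.
3. Report plastic minus coated as a nonstandard measure of the entire article. Exposed metal and retained virus may contribute.
4. Check detection limits and minimum control recovery. Shorten the exposure if plastic and bare titres both collapse.
5. Wherever bare metal falls well below plastic, let 75 µL of virus dry on 2.5 cm squares and plastic in a safety cabinet for roughly three hours, then recover and titrate. Judge coatings by bare minus coated once bare metal and plastic agree.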